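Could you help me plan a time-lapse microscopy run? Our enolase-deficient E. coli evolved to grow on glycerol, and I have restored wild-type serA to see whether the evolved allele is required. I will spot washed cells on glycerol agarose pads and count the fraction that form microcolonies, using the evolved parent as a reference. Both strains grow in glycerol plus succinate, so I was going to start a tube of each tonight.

Your count could report that some cells manage without the evolved allele when they have actually acquired a replacement. In glycerol plus succinate, a new feedback-resistant serA mutant can outgrow its neighbors. It survives washing and may divide from the first frame.

The essential change is to grow both strains in M9 with xylose and 40 mM succinate. Xylose feeds the same side of the enolase block by another route. Try 5 to 10 mM, which is only a starting guess.

1. Streak on glycerol-free plates and start about eight tubes from separate verified colonies.
2. Wash three times in carbon-free M9.
3. Give each tube its own glycerol pad, plus a succinate-supplemented pad to confirm viability.
4. Score each separately, and follow matching liquid cultures for at least five days.
5. Sequence all of serA from anything that grows.

If the parent divides while viable revertants do not, necessity is supported. Experience with xylose is limited to one evolved background, so compare both starter media on your first run.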